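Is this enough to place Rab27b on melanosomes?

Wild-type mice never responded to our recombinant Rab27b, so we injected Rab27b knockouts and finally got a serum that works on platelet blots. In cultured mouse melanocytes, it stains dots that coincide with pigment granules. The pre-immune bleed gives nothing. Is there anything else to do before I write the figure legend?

Best answer: Find out whether your melanocytes contain Rab27b at all, since platelets cannot tell you that. Rab27a occupies melanosomes, and having Rab27a does not reliably stop an immunized mouse from making antibodies that bind it. Those antibodies would be missing from the pre-immune bleed too.

Blot your melanocytes next to platelets for both Rabs, including known amounts of each purified protein. Then stain normal, Rab27b-null and Rab27a-null melanocytes together. Dots that remain without Rab27b but disappear without Rab27a point to Rab27a. For now, your legend can say only that the serum labels melanosomes.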